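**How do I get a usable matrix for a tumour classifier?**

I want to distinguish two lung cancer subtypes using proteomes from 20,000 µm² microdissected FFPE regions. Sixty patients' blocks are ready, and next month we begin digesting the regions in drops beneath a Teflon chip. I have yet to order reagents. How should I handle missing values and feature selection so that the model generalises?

Your missing values begin at the bench, so settle the droplet recipe first. Most low-input shopping lists include the detergent DDM, but leave it out of this preparation. Under Teflon there is probably little sticking to prevent, and protein coverage tends to shrink as DDM rises. Imputation cannot restore a marker you never detected.

Use 13 µL of 25 mM TEAB per region. Decrosslink over a prechilled plate on a lidless 90 °C block for 40 minutes, cool for five, then digest in the suspended drop with 25 ng of trypsin/Lys-C in 2.5 µL for an hour at 37 °C. Acidify and collect on C18 tips.

Support for omitting DDM is narrow and other labs report mixed outcomes, so verify it in lung. Run at least five equivalent regions with 0.02% and five with none, in separate searches, then fix one recipe for everyone.

For modelling, balance subtypes across chips and flag proteins prominent in blanks. Split by patient, and perform completeness filtering, imputation and feature selection inside each training fold.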